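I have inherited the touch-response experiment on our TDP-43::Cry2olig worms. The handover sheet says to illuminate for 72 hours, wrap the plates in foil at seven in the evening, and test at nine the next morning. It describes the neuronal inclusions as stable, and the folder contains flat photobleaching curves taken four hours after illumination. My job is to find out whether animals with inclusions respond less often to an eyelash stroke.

I should move the illumination so that it ends at nine, test straight away, and be done by three. Fourteen hours under foil would make this a recovery experiment. Such inclusions may show no exchange at six hours, yet disappear at around twelve as the signal becomes largely nuclear again. Those short bleaching curves cannot see a loss that takes hours, and a morning deficit could just reflect earlier injury.

Labs disagree about persistence, so I need our own curve. I'll image different cohorts at 0, 1, 6, 12, 16 and 24 hours, avoiding reactivation by repeated blue imaging, with Cry2olig-only animals in parallel. From mean counts along 20 micrometers of neurite, I'll compute R(t) = [N(t) − D(t)] / [N(0) − D(0)], with N for lit worms and D for unlit worms of equal age. Nuclear signal in intact cells will confirm reversal.

Testing belongs where R stays near one, with siblings imaged each session. I'll also test dark-kept fusion worms, since the construct itself harms neurons, and lit Cry2olig-only worms.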